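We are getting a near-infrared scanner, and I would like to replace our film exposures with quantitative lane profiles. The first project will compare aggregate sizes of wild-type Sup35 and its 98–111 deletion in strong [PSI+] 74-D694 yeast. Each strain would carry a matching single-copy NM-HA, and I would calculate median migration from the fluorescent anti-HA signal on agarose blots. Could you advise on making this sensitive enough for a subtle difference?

Most people would start by optimizing the scan and adding replicates, but neither restores a difference missing from the sample. Matching NM-HA eliminates this deletion's slight aggregate enlargement, even at single copy.

Scan blots of strains lacking the tracer instead, with anti-Sup35, a fluorescent secondary antibody and matched Sup35 levels. Calculate your medians from those lanes. For an HA channel, use each allele as full-length Sup35 tagged between M and C, which preserves the shift. As that adds a copy, verify agreement with the untagged profiles before switching over.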